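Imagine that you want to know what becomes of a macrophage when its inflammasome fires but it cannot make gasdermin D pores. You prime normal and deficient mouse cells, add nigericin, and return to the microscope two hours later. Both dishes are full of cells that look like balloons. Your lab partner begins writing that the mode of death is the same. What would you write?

I would hold off, because a blot of those deficient cells may show plenty of cleaved caspase-3 and caspase-8. Nigericin carries ions across membranes, and the resulting osmotic stress probably disguises apoptosis as necrosis. So when appearance is your evidence, activate NLRP3 with 5 mM ATP. The deficient cells should then shrivel and break apart while normal ones swell.

Could you just add a caspase-3/7 dye and count glowing cells? No, because pyroptotic cells glow as well. You have to ask when they glow. Load that dye and propidium iodide two hours ahead, take a baseline, and film every few minutes after ATP. For each cell, take the time of membrane leakage and subtract the time of caspase signal. Normal cells show you what a tie looks like. A tie with swelling is primary lysis. A clear caspase lead with shrinkage and fragmentation is apoptosis. Anything contradictory stays ambiguous.

Give ATP to NLRP3-deficient cells too, since passing blebs aren't death. And because published observations vary, try both triggers in your own hands.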